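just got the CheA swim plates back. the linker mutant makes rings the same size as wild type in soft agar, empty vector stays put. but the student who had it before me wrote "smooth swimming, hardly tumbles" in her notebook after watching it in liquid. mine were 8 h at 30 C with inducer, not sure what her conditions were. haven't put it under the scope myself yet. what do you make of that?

You could both be right, and my best bet is a partly active CheA whose defect shows up differently in the two assays. Truly smooth swimmers get trapped in soft agar and spread poorly, so proper rings mean your cells tumble and do chemotaxis under those conditions. But plates are forgiving, since adaptation through receptor methylation compensates for a weak kinase, and quite a low tumble frequency can still give a normal ring.

Expression is the next thing to suspect. If she used less inducer or none, the mutant may have had too little activity, while your induction covers the defect. She may also have looked just after diluting into fresh medium, when attractants make even wild type run smoothly for a while.

The microscope will settle this fastest. Grow mutant, wild type and empty vector in tryptone broth at 30 C to an OD600 of about 0.5, with no, low and your usual inducer. Wash gently into motility buffer (10 mM potassium phosphate at pH 7, 0.1 mM EDTA, 10 mM lactate and a little methionine), wait 15 to 20 minutes, and record short movies. Empty vector is your smooth reference. Focus away from the glass, where cells circle and tumble less.

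If the mutant is smooth only at low inducer, expression explains it, and plates at that level should show the defect. If it tumbles less at every level, it has a real bias that the plates tolerate. If it matches wild type throughout, I'd trust your side-by-side comparison over the note.

Should it never tumble at all, pick cells from the ring edge, retest them and sequence the plasmid to check for a mix-up or revertant. A suppressor is unlikely with even rings at eight hours, as those usually appear as late flares.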